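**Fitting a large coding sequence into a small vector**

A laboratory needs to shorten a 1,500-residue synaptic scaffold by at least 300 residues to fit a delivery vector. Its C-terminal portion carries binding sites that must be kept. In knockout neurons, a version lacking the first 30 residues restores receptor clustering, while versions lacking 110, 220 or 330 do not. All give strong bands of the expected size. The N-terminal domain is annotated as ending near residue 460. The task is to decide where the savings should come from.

Most people would keep the N-terminal domain and start trimming linkers elsewhere. That could discard the best design. Each failed construct retains a piece of the domain, which may misfold, misdirect the scaffold or inhibit it without changing its abundance. Removing that piece can bring activity back, so a shorter protein may work where three longer ones failed.

Before choosing a design, proceed as follows.

1. Check the domain boundary against predicted structure and conservation.
2. Remove the entire domain, trying starts near residues 450, 465 and 480.
3. Measure clustering beside full-length and empty-vector controls, even for constructs that localize oddly.
4. Calculate percent activity as 100 × (construct − empty)/(full length − empty), and confirm any recovery with independent clones.

An active construct becomes a candidate for the vector, provided its activity is sufficient and holds up in the intended tissue. If all three fail despite normal abundance and retained partner binding, keeping the domain is justified. How often such recovery occurs is unknown, so it must be tested for each protein.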